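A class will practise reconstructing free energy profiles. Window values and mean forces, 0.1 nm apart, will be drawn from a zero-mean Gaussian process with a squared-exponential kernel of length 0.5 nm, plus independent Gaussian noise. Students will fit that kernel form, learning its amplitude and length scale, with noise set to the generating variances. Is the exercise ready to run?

Model answer: Sparse coverage is the obvious worry, but five windows per length scale resolve the curve comfortably.

Prescribing part of a model can distort the rest, as when presetting too few attracting points misplaces the regions toward which remembered dots drift. This requires the prescription to be wrong. With molecular simulations, sampling variances omit kernel mismatch, and the length scale can collapse to absorb it. These data, however, come from the very kernel being fitted, and their noise is known exactly. Nothing is omitted.

The exercise is ready. Students should keep the noise at the generating variances, learn the two kernel parameters, and compare their reconstruction and its uncertainty band with the curve that produced the data.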